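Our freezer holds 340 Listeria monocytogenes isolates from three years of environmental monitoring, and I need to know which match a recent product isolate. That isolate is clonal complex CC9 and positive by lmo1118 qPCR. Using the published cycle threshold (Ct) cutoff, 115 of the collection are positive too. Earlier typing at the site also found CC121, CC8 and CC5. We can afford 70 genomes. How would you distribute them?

I would allocate nothing until you have sorted the 225 negatives. A clone can include members with and without lmo1118, so choosing only positives could hide close matches to your product isolate.

1. Inspect any existing CC9 genomes from the site for loss of the gene.
2. Calibrate every assay with known positives and negatives at your working DNA concentration. Put the cutoff just above the early true positives and leave intermediate Cts unassigned. A borrowed cutoff can mistake a weak stray signal for membership.
3. Test the negatives for CC121, CC8 and CC5 in order of local frequency, setting an isolate aside once it is clearly positive.
4. Verify the species of those left and give them first claim on sequencing.
5. Use the balance on CC9 positives from varied dates and locations, and on a few excluded isolates to verify their assignments. If 70 is too few, sample both candidate groups and list the others as unresolved.
6. Judge matches by whole-genome distance to the product isolate.

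Loss may be negligible at your site, since heavy loss is only thinly documented. The CC9 genomes among your unassigned isolates will tell you.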